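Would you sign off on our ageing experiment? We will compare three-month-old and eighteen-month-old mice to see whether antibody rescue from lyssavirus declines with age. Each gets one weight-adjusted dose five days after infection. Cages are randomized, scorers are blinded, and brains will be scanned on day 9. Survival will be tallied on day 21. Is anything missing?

Consider the handover built into this design. A short-lived treatment holds a growing infection in check, and the host must eventually take on the job. Hosts that will fail can look just like those that will succeed until the help recedes.

Your tally comes only sixteen days after dosing, when antibody could still be covering for weak immunity. You might overestimate rescue at both ages and conclude that age is irrelevant.

Neither a negative scan nor outlasting controls shows that a mouse will live. Even in young, immunologically normal animals, one dose may yield only a delay, with virus rebounding after two to three weeks and some deaths arriving more than two months after infection. Published outcomes are inconsistent, so look for this in your colony.

Before starting, extend follow-up to roughly four months, with repeated images of the inoculation site, spine and brain. Test brains by quantitative RT-PCR, which will also help you interpret deaths among the old mice. Dosing sooner usually improves protection, with some weak evidence to the contrary, so test any other treatment day separately at both ages.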